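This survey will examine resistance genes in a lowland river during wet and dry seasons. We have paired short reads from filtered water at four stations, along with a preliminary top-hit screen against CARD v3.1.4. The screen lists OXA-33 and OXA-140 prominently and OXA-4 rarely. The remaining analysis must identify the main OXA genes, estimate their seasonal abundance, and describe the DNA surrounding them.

Treat the three labels as one candidate gene, OXA-4, and test that assignment by assembly. The two prominent entries are shortened versions of the 831 bp OXA-4 sequence, with no differences over their lengths. Its low rank may simply reflect how ties were broken, and nothing here justifies substituting the better-known OXA-1.

Begin by verifying this containment in an alignment of the entire family, retaining any other allele that also contains an entry. Rescreen with equal best hits preserved and report their frequency.

Assemble every station and season separately. Accept OXA-4 only where a complete predicted gene distinguishes it, after inspecting reference coverage and next-best matches. Remap the reads to check for even depth and minority alleles at informative sites.

For seasonal comparisons, count reads once and divide gene reads per base of the full gene by 16S reads per base of 16S. List the family and merged labels beside each estimate.

Finally, compare gene depth with contig depth. Agreement supports the assembled surroundings, excess gene depth suggests other locations, and excess contig depth suggests copies without the gene. Keep host assignments tentative.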